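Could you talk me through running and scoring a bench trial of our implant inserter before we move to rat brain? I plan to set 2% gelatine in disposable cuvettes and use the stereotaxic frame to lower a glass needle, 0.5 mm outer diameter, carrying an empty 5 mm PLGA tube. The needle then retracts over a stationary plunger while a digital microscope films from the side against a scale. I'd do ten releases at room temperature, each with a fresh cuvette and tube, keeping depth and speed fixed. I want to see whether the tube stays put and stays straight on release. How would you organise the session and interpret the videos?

Let's start with what we measure against. A scale outside the cuvette differs from the tube in distance and optical path, and that magnification error won't cancel across releases. It is probably only a few percent, though, and cannot hide buckling or gross pullback. We can calibrate against the needle's known travel within the gel.

Next, we compare gelatine with brain. At room temperature, 2% gelatine is soft and grips an implant weakly. That makes it a reasonable test of whether the needle drags the tube back, although it won't reproduce tissue dimpling or a loaded tube's behaviour. It would only invalidate the trial if it melted, so we set the cuvettes overnight in the fridge, equilibrate them equally and keep the lamp cool.

The plan works as a mechanical check. We wet each tube to exclude air, clamp the cuvette square to the camera, and film before retraction, throughout it and for a minute afterwards. We score tip displacement against the cuvette, change in length and maximum sideways bow, with limits chosen beforehand, perhaps 0.2 mm each. Rising with the needle suggests sticking, shortening suggests compression, and forward movement suggests plunger creep. Ten straight, stationary releases would justify moving on to rat brain.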